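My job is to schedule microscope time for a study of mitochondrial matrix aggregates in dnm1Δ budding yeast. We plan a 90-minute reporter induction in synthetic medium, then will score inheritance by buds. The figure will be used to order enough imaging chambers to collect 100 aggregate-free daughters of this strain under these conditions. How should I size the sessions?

A single knockout with an end-result readout gives me pause, because a replacement process can preserve the result and make the missing one look idle. That happens in this mutant: without fission, fusion makes nets that collect aggregates and keep them in mothers.

But that misleads only if I use the count to judge what fission contributes. I just need this strain's yield. The nets will be present in both the pilot and the collection, so any clean daughters that they add are ones I can use.

I'll use dnm1Δ as planned and score about 200 buds across three independent cultures. Dividing 100 by the aggregate-free fraction gives the number of births to follow. I'll add a margin for cells lost from view and book the chambers accordingly.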